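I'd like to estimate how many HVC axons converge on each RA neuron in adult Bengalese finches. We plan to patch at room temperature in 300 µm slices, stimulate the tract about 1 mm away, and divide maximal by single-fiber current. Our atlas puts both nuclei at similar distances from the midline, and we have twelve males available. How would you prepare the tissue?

Your count depends on long fibers staying inside a thin slab, and the atlas positions tell you only where they start and finish. A fiber can curve well away from the plane containing its ends, and once it leaves the slab it is cut. Any HVC axon interrupted between your electrode and RA will drop out of the maximal current. The survivors will still respond, so you could report too few inputs from convincing recordings.

In zebra finches, straight parasagittal slices reportedly lose connections that an oblique cut preserves, probably for this reason. The evidence is thin, and in your species it is only a suspicion, so begin with a pilot.

Divide the brain at the midline and cut one hemisphere flat. Glue the other to a ramp of about 26°, the zebra finch value, with its medial face on the slope and its dorsal side downhill. Compare maximal evoked currents under identical conditions, accepting a maximum only when tripling the stimulus adds nothing. A better plane should give larger maxima with similar single-fiber currents. If the ramp makes no difference, check its direction and try neighboring angles, then use the best plane for all the remaining birds.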